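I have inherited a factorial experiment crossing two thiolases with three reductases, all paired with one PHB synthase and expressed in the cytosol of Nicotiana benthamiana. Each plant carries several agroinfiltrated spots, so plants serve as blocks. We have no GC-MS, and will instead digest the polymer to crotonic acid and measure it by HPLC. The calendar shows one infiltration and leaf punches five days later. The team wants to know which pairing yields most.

Neither blocking nor HPLC changes how slowly the cytosol makes PHB. Five days in, expression may be high while every spot reads as background. I am changing the calendar: outline the spots, give each its original mixture again from fresh cultures on day 5, control spots included, and punch on day 13. I will score damage at that point. Since this timing is not optimised and our detector may be less sensitive, I must see the reference pairing above controls and our own quantification limit before fitting any effects.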